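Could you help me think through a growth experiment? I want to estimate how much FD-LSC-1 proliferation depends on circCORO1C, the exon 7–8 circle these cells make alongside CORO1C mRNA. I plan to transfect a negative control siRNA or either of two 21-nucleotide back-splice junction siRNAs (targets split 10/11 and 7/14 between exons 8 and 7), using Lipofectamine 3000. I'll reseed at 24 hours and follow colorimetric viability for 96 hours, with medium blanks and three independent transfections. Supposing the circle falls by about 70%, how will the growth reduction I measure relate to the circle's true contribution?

My first thought is that each half of the junction also exists in linear CORO1C mRNA, so I need to ask whether half a target is enough. Efficient Argonaute cleavage needs pairing through the guide's seed, across positions 10 and 11, and for several bases beyond. The 10/11 siRNA loses its pairing to the linear message around the cleavage site, so it should largely spare it.

The 7/14 design deserves a closer look. Its 14 exon 7 bases pair with the guide's 5′ end, covering both the seed and the cleavage site, and the match could extend if exons 6 and 8 end alike. Some linear knockdown is therefore possible, although a match of about 14 bases is generally cut much less efficiently than a full one. To distort the answer, it would have to remove enough coronin 1C, chiefly an actin and motility regulator, to slow growth in its own right. I would expect that to be a secondary effect, and it would tend to show up as extra inhibition with 7/14 at equal circle depletion.

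Then I consider how complete the depletion is. About 30% of the circle remains, and the assay ends five days after transfection, by which time division is diluting the siRNA. Both factors shrink the measured effect. If dependence were linear, I would see roughly 70% of the full effect on growth rate, or less with recovery, but I can't assume linearity and simply divide by 0.7.

I therefore expect the growth reduction to reflect the circle's contribution but underestimate it. I would measure the circle and linear CORO1C, using primers outside exons 7–8 for the latter, early and late in the assay. If the linear message holds steady and the siRNAs agree, treat the reduction as a conservative estimate. If 7/14 lowers the linear message, base the estimate on 10/11 and confirm it with another near-central design.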